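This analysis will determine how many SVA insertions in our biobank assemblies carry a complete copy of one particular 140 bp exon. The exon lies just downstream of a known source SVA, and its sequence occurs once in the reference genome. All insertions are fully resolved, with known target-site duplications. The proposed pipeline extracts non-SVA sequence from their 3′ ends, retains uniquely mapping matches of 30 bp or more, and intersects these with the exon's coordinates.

The target is 140 bp long and single-copy in the reference, so every qualifying insertion will pass both filters. Such filters undercount transductions when the carried sequence is tiny, sometimes only the source's target-site duplication, or when sibling copies in the reference produce competing hits. A tiny segment cannot contain this exon, and no reference sibling carries it. We will therefore run the pipeline as proposed, count each insertion whose alignment spans the entire exon once, and report the total as the number of exon-carrying insertions.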